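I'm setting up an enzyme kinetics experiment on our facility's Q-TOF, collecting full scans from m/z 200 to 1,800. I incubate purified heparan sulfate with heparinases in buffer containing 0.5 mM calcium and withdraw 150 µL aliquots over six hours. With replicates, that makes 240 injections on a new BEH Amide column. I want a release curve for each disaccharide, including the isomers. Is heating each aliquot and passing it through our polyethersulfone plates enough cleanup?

Make two changes: add EDTA to each withdrawn aliquot, and switch to regenerated cellulose.

Heat ends the reaction, but calcium stays dissolved and goes straight through an ultrafilter. Without EDTA, BEH Amide is reported to lose its separating power quickly, even at calcium levels below yours. Accurate mass cannot distinguish isomers, so growing overlap could look like extra product.

Treat standards and blanks exactly like the aliquots, with internal standard present before cleanup.

1. Test a filter with water and acetonitrile, looking for peaks 44 Da apart. Polyethersulfone and polypropylene plates can give off PEG-like polymers right in your scan range.
2. At each time point, add EDTA to 2.5 mM. The required volume is aliquot volume × 2.5 / (stock mM − 2.5), which is 7.9 µL of 50 mM stock for you. Keep it out of the ongoing reaction, where the enzymes use calcium.
3. Make sure EDTA remains in excess. You have about five times the buffer calcium, but count any calcium or magnesium arriving with the substrate.
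4. Immediately cap the aliquot and give it 10 minutes at 95 °C.
5. Clarify at roughly 3,400 × g for 5 minutes, then spin the supernatant through a 30 kDa regenerated cellulose plate the same way.
6. Combine equal volumes of filtrate and acetonitrile in glass inserts, which leaves 1.25 mM EDTA.
7. Condition the new column with processed, pooled digest until separation settles. Fast gradients may take dozens of injections.
8. Rerun that pool periodically, logging retention, width and isomer resolution.

The column evidence comes from just one lab, calcium's role is inferred, and the dose was never optimized, so validate your setup. Sensitive detection is achievable with EDTA present, but measure suppression by injecting digests with and without it, ideally on a spare column. If you lose much signal, divert the EDTA window to waste or lower the dose while preserving an excess.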